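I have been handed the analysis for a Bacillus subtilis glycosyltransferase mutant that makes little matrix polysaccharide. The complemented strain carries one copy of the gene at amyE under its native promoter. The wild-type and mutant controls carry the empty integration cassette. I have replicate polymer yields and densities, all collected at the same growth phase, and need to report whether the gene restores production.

These yields reflect how much working enzyme each strain makes. With a multicopy inducible plasmid, I would worry that leakage was already sufficient and that induction could suppress production, so I would examine uninduced cultures and an overexpressing wild type. Here, though, one chromosomal copy runs from its own promoter, and there is no induced excess to investigate. I will make the ordinary comparison. After dividing yield by density, I will calculate 100 × (complemented − mutant)/(wild type − mutant) and report that percent rescue with its variation among replicates.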